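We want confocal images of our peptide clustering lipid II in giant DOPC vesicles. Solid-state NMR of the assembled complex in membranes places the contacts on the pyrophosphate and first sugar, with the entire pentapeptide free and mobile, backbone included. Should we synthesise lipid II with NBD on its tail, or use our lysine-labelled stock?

You would be trusting a modified molecule to behave natively, and added bulk can spoil a working contact. A fluorescent degradation tag on a Toxoplasma kinase, for instance, can impair the parasite's gliding before degradation is even triggered, probably through its size. Similarly, dye on lipid II's lysine can conceal clustering, probably by obstructing ligands that use the stem.

That requires a stem contact to obstruct, and your complex has none. A micelle model or a mobile side chain alone wouldn't persuade me, but your evidence covers the whole stem in membranes.

Use the stock. Electroform vesicles with 0.4 mol% probe in 300 mM sucrose, add them to peptide in 300 mM glucose, and compare with untreated vesicles.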